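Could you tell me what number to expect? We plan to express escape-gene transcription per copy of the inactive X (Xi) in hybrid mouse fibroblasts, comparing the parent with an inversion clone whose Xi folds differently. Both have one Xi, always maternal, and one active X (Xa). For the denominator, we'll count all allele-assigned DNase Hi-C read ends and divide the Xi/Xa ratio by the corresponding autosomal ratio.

Most people would ask about reads mapping better to one parental genome, but your autosomal division handles that general bias.

I'd look instead at whether the things being counted differ in some other way that affects the count. If they do, a structural difference gets reported as a difference in quantity. Dopamine transporter scans have this trouble: scaling a small head to a template enlarges the target region, so a fixed number of brightest voxels samples only its core and binding reads high.

Your equivalent of head size is probably chromosome folding. For reasons not established, pairs with both ends on one chromosome (cis pairs) overrepresent the Xi. Evidence comes from only a few related lines, but expect something near 1.1 in the parent and possibly 1.2 in the clone. Transcription per copy would then look too low, especially after the inversion.

Build the denominator from pairs linking different chromosomes (trans pairs) alone. Scaling to the parent can leave about a tenth too much, because the inflation varies between lines. Keep deduplicated pairs with mapping quality of 30 or more at both ends, exclude Xi–Xa pairs, and call each end's allele from its own variants. Then normalize to the balanced autosomes, also counted in trans. Both lines should come out close to 1.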